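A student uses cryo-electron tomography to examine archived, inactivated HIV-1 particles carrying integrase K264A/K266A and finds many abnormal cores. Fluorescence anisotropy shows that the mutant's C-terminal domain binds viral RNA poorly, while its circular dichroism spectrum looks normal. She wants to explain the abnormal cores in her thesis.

Integrase's RNA-binding C-terminal residues also bind INI1/SMARCB1, so these tomograms may reflect two lost interactions.

**Does normal folding establish selectivity?** No. Folding, catalysis and LEDGF controls cannot reveal a shared binding surface.

**What should she measure next?** She should assay INI1 and RNA binding side by side, dividing each background-subtracted mutant signal by its wild-type counterpart. Expect similar losses, although this mutant's INI1 evidence covers only the isolated domain and needs a full-length pull-down.

**What if both fall?** She can conclude that the surface matters, but cannot attribute the cores to RNA alone.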